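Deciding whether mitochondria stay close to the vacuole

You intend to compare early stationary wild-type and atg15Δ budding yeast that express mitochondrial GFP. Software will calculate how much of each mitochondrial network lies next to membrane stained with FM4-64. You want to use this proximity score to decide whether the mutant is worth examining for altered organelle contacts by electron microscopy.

Chase for 3 h after a 5 min, 2 µM pulse and wash, then inspect both strains at matching culture age. Count cells with clean rims and those with surface dye or puncta.

The half hour used in log phase may fall short, as early stationary cells reportedly deliver dye more slowly. The atg15Δ mutant trails wild type, with many cells unfinished even at 3 h, so mitochondria beside stained plasma membrane could score as touching vacuoles.

Accept the scores if nearly every cell labels cleanly. Otherwise, repeat with a validated vacuole marker before booking electron microscopy.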